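A vaccine analyst would naturally assume that one clean standard serves every formulation. But in a competitive antibody assay, the preservative thimerosal lowers the signal, possibly by damaging assay proteins, and potency can be overstated. Any ingredient that enters a test with the sample, but is missing from the standards, can skew the answer.

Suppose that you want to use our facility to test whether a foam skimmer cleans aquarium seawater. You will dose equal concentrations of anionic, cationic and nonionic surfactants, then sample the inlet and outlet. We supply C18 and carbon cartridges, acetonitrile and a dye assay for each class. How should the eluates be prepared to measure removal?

Your samples also contain ingredients missing from each single-surfactant standard. Anionics are your thimerosal, lowering the cationic signal, although here low signal means an underestimate. Cationics have their own effect, raising nonionic readings by roughly 40% at equal concentrations. If the skimmer changes the proportions, these errors won't cancel, and good cationic removal could look poor as masking lifts.

Vaccine analysts can match their reference to a known formulation, but your outlet's composition is unknown. We therefore advise using the cartridges' partial separation: C18 recovers mainly anionics, carbon mainly cationics, and both recover nonionics. Do not pool the eluates. Elute each cartridge with 8 mL, dry, and redissolve in 4 mL of water. Run all three assays on each extract against its own cartridge blank. Add the two amounts for each class before calculating removal.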